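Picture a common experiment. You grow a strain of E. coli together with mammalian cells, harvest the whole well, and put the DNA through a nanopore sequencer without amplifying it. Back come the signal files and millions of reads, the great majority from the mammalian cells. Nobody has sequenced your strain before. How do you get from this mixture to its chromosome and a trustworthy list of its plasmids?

Most of you would remove whatever maps to the host and assemble the rest. Think about what the rest contains, though. Alongside your bacterium are host repeats the aligner couldn't place, and probably many poor reads. The bacterium may be a small minority. Tandem repeats collapse into circles that look like plasmids, and real replicons get tangled. Random subsampling won't help, because it thins the bacterial reads equally.

So ask each read for proof of origin. E. coli's Dam enzyme puts 6-methyladenine in a motif occurring about every 256 bases. Mammals have no Dam, and you can call this mark reliably without a bacterial reference. Dcm cytosine calls are a worse choice, because basecalling errors disturb them.

First, basecall with a 6-methyladenine model for your flow cell. Protect the MM and ML tags, which usually vanish on conversion to FASTQ. Second, align to the most complete host genome, mitochondria included, and save the matches as negative controls. Third, find the Dam motifs in each unmatched read. Fourth, call a site methylated above probability 0.8 and unmethylated below 0.2, and divide the methylated count by the sum of both. Fifth, plot those scores for both groups and cut in the valley beneath the methylated peak, where hardly any host reads pass. Three called sites and a score of at least one half is an unvalidated starting point. Sixth, divide selected bases by expected genome size to get depth, subsample if necessary, and assemble.

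You should see a simple graph, a dam gene, and methylated plasmids that match no host repeats. Small plasmids can miss the cut, so search the rejects and run PCR before calling one absent.

This fails with amplified DNA or Dam-negative bacteria, and cannot split two Dam-positive species. The evidence is narrow, and newer pores and references may reduce the benefit. Test it by also assembling all non-host reads and a random set as large as your selection.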